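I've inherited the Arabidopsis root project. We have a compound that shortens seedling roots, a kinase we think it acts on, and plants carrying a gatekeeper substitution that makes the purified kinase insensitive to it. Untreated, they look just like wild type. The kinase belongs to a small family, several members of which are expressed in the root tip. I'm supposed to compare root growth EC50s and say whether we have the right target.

Those relatives in the root tip could be covering for a weakened mutant, so normal roots might conceal a half-active enzyme. If our compound also blocks the covering kinase, the plants could show unchanged or greater sensitivity even with the right target.

I'll compare mutant and wild-type phosphorylation of a separate substrate, using equal enzyme and no drug. Then I'll add dose plates of a selective inhibitor of the likeliest relative, and of another target inhibitor that spares it and that the mutant enzyme resists. Hypersensitivity to the former but not the latter would suggest compensation. Precedent is thin, so I'd check whether restoring full activity removes it.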